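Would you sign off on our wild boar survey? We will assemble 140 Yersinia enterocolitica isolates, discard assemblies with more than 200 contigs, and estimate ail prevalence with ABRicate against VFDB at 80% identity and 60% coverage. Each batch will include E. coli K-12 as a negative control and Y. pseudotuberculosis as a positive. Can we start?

Look at what the positive control actually certifies: that the search recognises a relative of your target. Recognition depends on fine details, and a variant that differs in them drops out of the count without any warning.

Sugar chemists have the same trouble when they identify galactose by clipping it off with an enzyme. The enzyme digests an ordinary standard, but leaves galactose attached to another galactose in zebrafish egg sugars, so it gets scored as missing.

Your Y. pseudotuberculosis genome is the ordinary standard, and the boar isolates may hold the resistant variant. Prevalence would come out low, however strictly you filter the assemblies.

In fact it could come out as zero. These settings can overlook all Y. enterocolitica ail while detecting the control's copy and other virulence genes. A divergent reference is probably responsible, though the evidence covers only one database version.

Before starting, check which species supplied your ail entry, and run an established Y. enterocolitica carrier, such as a biotype 2/3 genome, at the same thresholds. A blank there means that the survey's negatives tell you nothing. Confirm carriage by annotating with Bakta and aligning candidates to a same-species reference, rather than simply lowering the cutoffs.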